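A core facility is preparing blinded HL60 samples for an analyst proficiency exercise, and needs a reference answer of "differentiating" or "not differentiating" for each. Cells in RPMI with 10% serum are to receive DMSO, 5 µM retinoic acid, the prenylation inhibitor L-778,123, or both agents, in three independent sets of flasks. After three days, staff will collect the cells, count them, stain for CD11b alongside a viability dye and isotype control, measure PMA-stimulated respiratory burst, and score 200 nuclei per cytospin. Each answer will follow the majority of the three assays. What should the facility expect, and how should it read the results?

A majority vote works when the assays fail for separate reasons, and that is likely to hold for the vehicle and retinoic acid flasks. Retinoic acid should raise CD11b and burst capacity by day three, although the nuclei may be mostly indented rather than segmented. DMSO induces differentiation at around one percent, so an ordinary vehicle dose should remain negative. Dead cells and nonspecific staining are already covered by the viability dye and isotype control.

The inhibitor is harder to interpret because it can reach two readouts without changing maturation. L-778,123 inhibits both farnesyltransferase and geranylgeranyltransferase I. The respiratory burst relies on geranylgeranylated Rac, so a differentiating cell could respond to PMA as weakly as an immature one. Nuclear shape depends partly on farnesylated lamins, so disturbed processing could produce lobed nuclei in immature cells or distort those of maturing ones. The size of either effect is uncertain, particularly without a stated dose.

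Before leaning on CD11b, it is worth asking what must happen between switching on its gene and seeing a stained cell. The protein has to travel in vesicles to the surface, and several regulators of that traffic are prenylated. This does not prove that the inhibitor stops delivery, but it gives all three assays a possible common cause of failure. The combination might be negative throughout while its differentiation program runs. Replicate flasks would repeat that error, and counts would not help, since both toxicity and maturation slow growth.

The reference answer needs a measurement upstream of these steps. Staff should run RT-qPCR on day three for granulocytic transcripts, including those for CD11b and CD18, against a reference gene checked for stability. They should expect induction with retinoic acid, none with vehicle and probably none with inhibitor alone. If the combination follows the retinoic acid pattern, it is "differentiating" whatever the vote says. It is "not differentiating" only if transcript induction also fails in viable cells.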